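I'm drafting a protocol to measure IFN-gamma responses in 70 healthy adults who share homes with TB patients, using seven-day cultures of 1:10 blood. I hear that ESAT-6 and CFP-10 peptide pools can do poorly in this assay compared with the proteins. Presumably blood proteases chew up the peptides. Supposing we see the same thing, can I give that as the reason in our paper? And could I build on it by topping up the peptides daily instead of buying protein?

You can offer degradation as a possible reason, but you can't state it as the cause, and I wouldn't base the protocol on it.

The effect itself is clear enough to plan around. Pools that perform well in overnight ELISpot elicit little or no IFN-gamma from most exposed adults in seven-day diluted blood, whereas the proteins elicit much more. By day 7 the peptides are undetectable in the supernatant, while some protein remains. However, that doesn't show that proteases remove them early enough to limit stimulation. Endotoxin might instead be raising the protein response. Daily top-ups are therefore an unproven remedy.

Here is what I would do.

1. Write the protocol around recombinant ESAT-6 and CFP-10 at 5 µg/mL, in 1 mL of 1:10 blood.
2. Add an unrelated protein, produced identically and carrying similar endotoxin. Define positivity using donors without TB exposure.
3. Check the effect at your own bench, because laboratories report differing results. Give blood from a few known responders and unexposed donors both formats and the unrelated protein for seven days. Verify in an overnight assay that the pools are active.
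4. Treat a response to the unrelated protein, or in unexposed donors, as a sign of contamination or cross-reactivity, and clear it up before enrolment.
5. If protein is unaffordable, isolate mononuclear cells and run overnight ELISpot with 3 µg/mL of each peptide.
6. Avoid ranking antigens tested in different formats, or dismissing one on a negative day-7 peptide culture alone.

Should your pilot show the gap, you could write: "The weaker peptide responses may reflect degradation in culture, although a nonspecific contribution to the protein responses is also possible."

Leave out the top-ups and budget for protein, keeping peptides in the week-long assay only if your pilot shows that they work there.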